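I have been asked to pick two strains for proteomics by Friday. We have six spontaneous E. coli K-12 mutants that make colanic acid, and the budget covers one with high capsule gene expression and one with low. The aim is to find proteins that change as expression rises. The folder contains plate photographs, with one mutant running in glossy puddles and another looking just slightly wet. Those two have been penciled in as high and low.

Accepting those labels could reverse the meaning of every protein difference. Puddles can mainly reflect shed polymer, and the slightly wet mutant might express the genes far more strongly while keeping its capsule anchored. The evidence for this comes from few strains, so I cannot simply swap the labels either. For now, the order is undetermined.

I will grow all six and their parent in broth matching the plate medium and temperature, sampling exponential and stationary phases. I will measure *wza* and *rprA* by RT-qPCR, normalizing to 16S rRNA and then to the parent. The highest and lowest *wza* values in the phase planned for proteomics will decide the pair.

Before any harvest, I need to spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Anchored capsule can keep cells suspended, so pouring off cloudy liquid could discard the very cells we want. If the liquid stays cloudy, I will extract RNA from whole culture and make sure the protein harvest includes the suspended cells.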